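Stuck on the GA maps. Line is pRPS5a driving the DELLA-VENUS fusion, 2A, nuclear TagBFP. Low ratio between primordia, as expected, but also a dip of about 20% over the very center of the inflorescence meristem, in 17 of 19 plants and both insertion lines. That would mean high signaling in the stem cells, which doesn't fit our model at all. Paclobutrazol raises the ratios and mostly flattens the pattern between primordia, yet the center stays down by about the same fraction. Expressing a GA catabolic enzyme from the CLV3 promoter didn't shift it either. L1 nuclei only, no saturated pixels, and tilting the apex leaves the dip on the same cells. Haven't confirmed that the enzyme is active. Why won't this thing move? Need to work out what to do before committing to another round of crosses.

The dip is probably built into the reporter. pRPS5a-driven VENUS-2A-TagBFP reads low at the meristem center even without a degron, so your sensor can overestimate stem-cell signaling. Keeping the same fractional drop on paclobutrazol fits that. I'd hold the crosses and consider these causes in order:

1. The two proteins have a different baseline ratio in stem cells. The reason is unknown, but 2A only equalizes production, leaving maturation and turnover free to differ. Plot the channels separately against distance from the center.
2. The fusion undergoes additional GA-independent turnover there. Suspect this if a GA-insensitive DELLA version dips further than a degron-free control.
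3. The center also has real GA that resists depletion. The CLV3 experiment can't exclude it without evidence of enzyme activity. Check expression, and test whether broad expression causes dwarfing.

The decisive experiment is imaging a nondegradable control with the same promoter, fluorophores, linker and localization, with and without paclobutrazol. Request lines or transform directly. The GA-insensitive version is the closest match but can be silenced in the meristem, so get the degron-free one too, and check expression in the generation you'll image.

Normalize each control meristem to its peripheral median, average across plants, and divide your maps by that profile. This assumes the same proportional bias in both lines, so show the uncorrected maps too. The pattern between primordia stands wherever the control is flat.

Then compare center/periphery ratios, with plants as replicates. If sensor and control dip equally, the dip doesn't challenge your model. If the sensor dips convincingly further, try stronger depletion with a GA rescue, then check with an independent sensor such as nlsGPS1, since real central GA can coexist with the artifact.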